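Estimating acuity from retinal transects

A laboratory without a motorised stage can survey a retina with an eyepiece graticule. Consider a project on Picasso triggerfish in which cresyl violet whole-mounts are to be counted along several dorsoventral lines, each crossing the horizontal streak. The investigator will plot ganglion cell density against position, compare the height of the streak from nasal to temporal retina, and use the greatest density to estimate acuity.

A transect is interpretable only if cells are equally visible along its length. In this species, vitreous can be hardest to remove along the central meridian, which every planned line crosses, and mounts with remnants can contain areas too faint to count. Recording whatever is visible gives such areas a falsely low density, with no indication of the size of the error. Normal values at both ends of a line do not validate its middle.

The error carries into acuity, which is proportional to the square root of peak density. If a fraction f of the peak cells is seen, the estimate is multiplied by the square root of f. Seeing half therefore lowers it by about 30%.

The procedure is as follows.

1. Reserve spare retinas, remove the vitreous carefully and chart any remnants.
2. Before counting, inspect the entire meridian and the expected peak, including the tissue between lines. Compare their staining with the periphery.
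3. Enter faint fields as missing, leaving a gap in the plotted profile.
4. When a mount is faint, first try another retina with more thorough central removal, and inspect it in the same way.
5. If staining is uneven or the streak appears broken, clear one retina especially thoroughly in a few fish and prepare its partner normally. Stain them together and count the same positions blind. If faint, low-count patches coincide with remnants and are absent from cleared partners, adopt the more thorough dissection.
6. On even mounts, resample around the peak at half the spacing, both along and between lines, and identify crowded cells carefully. Dips that recur in clean mounts after these checks may be real.
7. Apply one rule for displaced amacrine cells throughout, since a 0.76 correction alone lowers densities by about a quarter.

Accept a profile and its acuity estimate only when the retina is evenly stained across the streak and peak.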